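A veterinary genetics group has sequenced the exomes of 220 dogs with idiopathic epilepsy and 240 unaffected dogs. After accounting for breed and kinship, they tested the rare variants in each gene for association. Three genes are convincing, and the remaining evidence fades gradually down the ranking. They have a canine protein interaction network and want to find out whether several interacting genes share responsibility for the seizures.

Run HotNet2 with heat −log p on network genes having q < 0.5, or on the top 20 network genes if fewer qualify, leaving all others at zero. This follows from how the data arise.

Rare variants have few carriers, so causal genes often rank well without reaching significance. Diffusion is too weak to recover unheated genes. An FDR cutoff of 0.05 therefore discards much of the recoverable signal.

Among m tests, roughly m × t null genes fall below p = t. The false fraction through rank j is thus about m × p(j)/j, and minimizing this over j ≥ i gives q(i). At 0.5, roughly half the list may be real, and connectivity can help sort it.

Usually fewer than 20 qualify, which can prevent a run, hence the floor. Extending to 50 or 100 mostly adds nulls that connect by chance, while sparse signal makes local FDR inflections unreliable.

The constants come from human-exome simulations and assume connected causal genes. Check the canine result by repeating everything with permutations that respect breed and kinship.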